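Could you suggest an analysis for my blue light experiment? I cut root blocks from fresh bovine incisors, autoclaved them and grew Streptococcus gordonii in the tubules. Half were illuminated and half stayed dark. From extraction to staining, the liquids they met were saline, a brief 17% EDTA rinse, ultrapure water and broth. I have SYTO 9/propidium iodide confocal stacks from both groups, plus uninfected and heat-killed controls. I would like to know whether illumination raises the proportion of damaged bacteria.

The standard red/total comparison suits your experiment. That ratio can mislead when dentin has been exposed to sodium hypochlorite, especially together with EDTA, because the damaged matrix can stain red without bacteria and imitate killing that tapers with depth. Your blocks never met hypochlorite during storage, preparation or treatment. A brief EDTA rinse alone is an ordinary way to open tubules, so you can proceed.

1. Confirm that the stacks share the same laser power and detector settings. Set thresholds using your existing controls, and apply them to both groups.
2. Select fields at matching depths and root levels, with the group labels hidden.
3. Calculate red/(red + green) for each stack.
4. Compare illuminated and dark blocks in a model with a random intercept for tooth, since fields from one tooth are related. Report the difference and its confidence interval.

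If the illuminated blocks have a higher ratio, you can read that in the usual way, as a greater proportion of bacteria with damaged membranes.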